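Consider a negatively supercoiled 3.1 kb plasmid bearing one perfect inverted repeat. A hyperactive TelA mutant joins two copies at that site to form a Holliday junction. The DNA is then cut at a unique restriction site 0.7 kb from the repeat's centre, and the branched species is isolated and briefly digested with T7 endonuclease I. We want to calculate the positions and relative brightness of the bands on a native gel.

Each plasmid contributes one arm of length a = 0.7 kb and one of length b = 2.4 kb. The junction therefore contains 2a + 2b = 6.2 kb.

Cutting two opposing strands splits it into two pairs of arms. Depending on pairing orientation and which strands are cut, these measure a + b = 3.1 kb, or 2a = 1.4 kb and 2b = 4.8 kb. The conventional calculation stops here.

Cutting all four strands instead frees every arm, giving two copies of a and two of b. The mean length halves to 6.2/4 = 1.55 kb.

Geometry cannot tell us which outcome prevails. In practice, hyperactive TelA junctions at perfect inverted repeats mostly give the second pattern, even with mild digestion. Hence we predict major bands at 0.7 and 2.4 kb and minor ones at 1.4, 3.1 and 4.8 kb. Staining follows mass, so the short arm should be a/b, or roughly 0.3 times, as bright as the long one.

Support for this is qualitative, and its cause is unproven. Verify that neither undigested junction nor nuclease-treated linear substrate shows the arm bands.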